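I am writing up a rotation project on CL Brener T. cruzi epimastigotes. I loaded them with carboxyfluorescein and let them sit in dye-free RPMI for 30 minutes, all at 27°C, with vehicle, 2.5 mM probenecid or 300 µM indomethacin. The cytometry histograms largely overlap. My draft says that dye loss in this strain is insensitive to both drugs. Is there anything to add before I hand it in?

That sentence could mistake an insensitive assay for an insensitive parasite. At 27°C, even adequate doses may shift only a small minority of cells, whereas 37°C can shift around half, probably because controls clear dye sooner. Repeat loading and efflux at 37°C, keeping 27°C alongside as the physiological reference. Your doses are also low, so titrate around 7.5 mM probenecid and 600 µM indomethacin. Include vehicle controls at both temperatures, and confirm comparable loading and good viability. Your strain may behave differently, so let that repeat decide the wording.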